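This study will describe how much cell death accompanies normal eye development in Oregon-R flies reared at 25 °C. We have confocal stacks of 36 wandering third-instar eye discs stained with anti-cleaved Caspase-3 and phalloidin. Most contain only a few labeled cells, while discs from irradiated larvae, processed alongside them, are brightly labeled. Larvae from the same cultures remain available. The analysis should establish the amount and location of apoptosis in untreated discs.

Apoptosis will not be classified as low until we have anti-cleaved Dcp-1 data. The irradiated discs confirm that staining worked, but Caspase-3 can detect induced death while missing baseline death. Dcp-1 may reveal a band of dying progenitors just anterior to the morphogenetic furrow. Evidence is limited and laboratories disagree, so we will test this in our own stock.

1. Sibling discs will be stained in parallel for Caspase-3 or Dcp-1 (Cell Signaling, Asp216, initially 1:200), separately because both antibodies are raised in rabbit.
2. Using phalloidin to locate the furrow, we will outline the anterior eye field on maximum projections. Whole-disc outlines would dilute localized signal.
3. With threshold and microscope settings fixed across the series, each disc's index will be Dcp-1-positive pixels in that region divided by all its pixels.
4. Any signal will be checked by joint *reaper*, *hid* and *grim* knockdown with *optix*-GAL4, which should nearly abolish it.

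We will report marker, location and index. Two nearly blank stains will be reported as little apoptosis detected under these conditions, without claiming that death is absent.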